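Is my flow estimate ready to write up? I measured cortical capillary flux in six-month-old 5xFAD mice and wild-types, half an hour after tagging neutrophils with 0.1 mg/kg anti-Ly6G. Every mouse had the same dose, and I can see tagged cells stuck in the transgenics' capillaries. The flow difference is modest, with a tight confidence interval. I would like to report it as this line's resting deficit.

Report it as the deficit after anti-Ly6G, and as a probable underestimate. Even your small dose can improve flow in amyloid mice, probably by reducing neutrophil stickiness. Wild-types have almost no plugs to lose, so matching doses cannot cancel this. Neither a tight interval nor some remaining stuck cells excludes partial rescue.

For the resting deficit, measure before injection or use antibody-free mice. Reports are few and conflicting, so check your own line by following the same vessels before and after antibody or vehicle in both genotypes.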